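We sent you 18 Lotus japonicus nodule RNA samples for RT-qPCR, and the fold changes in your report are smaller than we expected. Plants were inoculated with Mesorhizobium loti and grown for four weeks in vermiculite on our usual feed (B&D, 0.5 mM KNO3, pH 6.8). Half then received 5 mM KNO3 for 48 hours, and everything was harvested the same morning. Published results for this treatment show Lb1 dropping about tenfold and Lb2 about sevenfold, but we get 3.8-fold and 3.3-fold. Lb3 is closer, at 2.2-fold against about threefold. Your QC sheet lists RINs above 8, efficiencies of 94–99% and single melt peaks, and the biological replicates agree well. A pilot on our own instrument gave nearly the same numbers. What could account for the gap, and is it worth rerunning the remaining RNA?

Most likely your 0.5 mM feed had already repressed the controls. That level permits nodulation but can lower Lotus leghemoglobin transcripts, Lb1 most and Lb3 least, matching your gaps. Check whether the published controls were nitrate-free. I wouldn't rerun the same assays. Good QC and agreement between two instruments mean you would get the same numbers.

Other causes are possible.

- The nodules may have seen less than 5 mM nitrate. Vermiculite retains plenty of old feed, which dilutes the treatment. Test the drainage with nitrate strips, and next time flush with two or three pot volumes, then reapply daily.
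- Your conditions may differ from the published ones. Nodule age, light and growth system can all shift the response.
- Your reference gene may fall with nitrate, masking some repression. Compare its raw Cq between groups at equal RNA input. A delay of about one cycle in treated samples would explain much of the gap, and would justify using the remaining RNA to test two more references, such as ubiquitin and PP2A.

If the reference is steady, report the results as 5 mM versus 0.5 mM nitrate. For the full response, grow inoculated plants on nitrogen-free B&D, then give 0, 0.5 or 5 mM KNO3 for 48 hours, with a KCl control. Continuous 0.5 mM may act differently from a short dose, so keep one group on your usual feed throughout to check. If the response stays weak, try flushed pots sampled at 24, 48 and 72 hours with matched controls, adding a 10 mM group if you have spare plants.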